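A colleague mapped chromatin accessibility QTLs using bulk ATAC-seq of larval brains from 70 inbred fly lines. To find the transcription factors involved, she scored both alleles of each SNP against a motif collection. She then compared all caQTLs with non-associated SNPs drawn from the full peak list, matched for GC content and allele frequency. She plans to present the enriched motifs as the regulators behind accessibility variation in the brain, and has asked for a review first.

Her analysis suits factors that work throughout the brain, and she should keep it for that purpose. It can easily miss factors limited to glia or neuroblasts. Such a factor accounts for few caQTLs, which are outnumbered by unrelated ones and by motif matches in peaks where it never binds. Her careful matching does not undo this dilution.

The main revision is to repeat the comparison inside each cell type's accessible regions, **with the controls confined to those regions as well**. Glial enhancers are rich in glial motifs anyway, so comparing glial caQTLs with her present controls could produce enrichment from sequence composition alone.

She should proceed as follows.

1. Download single-cell ATAC data for brains at the same larval stage. Her own lines need not be represented, because the data only mark out regions.
2. Fit a topic model, which handles the gradual transition from neuroblast to neuron. Threshold each topic's region probabilities and confirm accessibility in the expected cells. Remove batch topics and give ubiquitous regions separate sets.
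3. Intersect both the caQTLs and the tested, non-associated SNPs with each set.
4. Compute delta = score(more accessible allele) − score(less accessible allele). Treat an absolute value above 2 as disruption, then try neighboring values because scoring scales differ.
5. Use Fisher's exact test on SNP class by disruption, adjust across every motif and set combination, and group similar motifs. Look at counts before filtering, as a real signal may rest on a few dozen caQTLs.
6. Total each motif's deltas over a set's caQTLs, reading positive as opening and negative as closing.
7. Check that each hit's disrupted regions are preferentially open in cells expressing the candidate factor.

This approach has had little benchmarking, so she should report it beside her matched analysis. It cannot recover caQTLs missed in bulk, and naming the responsible protein will take binding or perturbation experiments.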